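A rat may earn plenty of nicotine while pressing the dummy lever about as often as the real one. Some such rats discriminate later, when infusions take more work, possibly because accuracy scarcely mattered before. Classifying them after early training mislabels them as non-learners. In general, an early assessment confuses pace with potential.

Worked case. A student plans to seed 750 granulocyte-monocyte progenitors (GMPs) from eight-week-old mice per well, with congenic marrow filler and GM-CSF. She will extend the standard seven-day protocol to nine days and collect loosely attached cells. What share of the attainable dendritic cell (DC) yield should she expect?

Her endpoint is a small adjustment to one suited to faster cells, and slow developers assessed that way appear deficient. Day 9 corresponds to early training, and her GMPs to the rats that discriminate late. She should expect only a small share, which she might mistake for their limit.

The size of the lag must be learned from the cells themselves. DCs from monocyte-dendritic cell progenitors peak by about day 7, but GMP-derived DCs peak after the second week and are predominantly CD32b-positive. She should plan a 21-day culture, change half the GM-CSF medium every three to four days, and sort donor CD11c-positive, MHC II-high cells at roughly days 16–21.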